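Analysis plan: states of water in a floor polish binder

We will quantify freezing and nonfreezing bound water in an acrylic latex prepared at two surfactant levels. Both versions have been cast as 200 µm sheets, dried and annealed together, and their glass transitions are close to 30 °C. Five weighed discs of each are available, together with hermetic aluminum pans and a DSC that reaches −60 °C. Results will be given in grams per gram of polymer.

Every disc will spend one week submerged in ample deionized water before pan loading. Wetting discs in the pan and scanning promptly is unsuitable, even with thermal cycling, since limited penetration can leave the freezing bound peak absent and the bound total up to roughly half too low.

Cooling exotherms will supply the free and freezing bound water masses, and subtracting both from total water will give the nonfreezing mass. Shorter soaks and long hot holds remain unvalidated, so we will adopt either only if it matches week-soaked discs.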